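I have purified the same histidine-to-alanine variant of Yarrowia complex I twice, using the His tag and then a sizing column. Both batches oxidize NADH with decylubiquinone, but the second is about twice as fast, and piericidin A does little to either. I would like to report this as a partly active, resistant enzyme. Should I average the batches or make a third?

Rates like these can arise when NDH2, an alternative NADH dehydrogenase unaffected by piericidin, co-purifies in differing amounts. Your variant could be inactive, and averaging would not reveal that. Reassay both batches and wild type with 200 µM deamino-NADH, which NDH2 barely oxidizes, with and without 1 µM piericidin. If the variant matches inhibited wild type either way, report background and do not normalize it to enzyme content. Claim resistance only if its inhibited deamino-NADH rate is clearly higher and an inhibitor titration agrees.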